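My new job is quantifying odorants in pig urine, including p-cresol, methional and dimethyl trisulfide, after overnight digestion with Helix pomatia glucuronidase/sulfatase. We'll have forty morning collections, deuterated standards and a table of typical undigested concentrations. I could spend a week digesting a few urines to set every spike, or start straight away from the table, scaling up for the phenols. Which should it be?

The quicker route lets functional groups decide which analytes will respond. That is a weak guide when a crude preparation spends hours in a biological mixture, because products can come from sources that I'd never guess by looking at the products themselves.

Here it would leave both sulfur compounds with standards sized for undigested urine. Any large increase would push their ratios off the top of the curve, and I'd have forty extracts with no defensible values for either.

In human urine this digestion raises methional roughly 11-fold and dimethyl trisulfide roughly 16-fold, though neither has an obvious conjugation site. Nobody knows why. For pigs I can only suspect something similar, but that justifies the week.

So I'll let measured increases set all the spikes. I'll split several urines and digest 10 mL of each with 10 mL of pH 5 acetate buffer and 0.2 mL enzyme, for 15 hours at 37 °C. Replicate digests will then get sulfur standards at one, ten and thirty times the undigested level. Whichever lands nearest 1:1 becomes my starting spike for the forty.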